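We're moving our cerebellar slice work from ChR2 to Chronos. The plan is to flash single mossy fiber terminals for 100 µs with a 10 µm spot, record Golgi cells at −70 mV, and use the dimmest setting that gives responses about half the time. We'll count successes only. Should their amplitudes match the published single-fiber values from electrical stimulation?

You would be nudging the release machinery itself just past threshold, whereas those values come from spikes that arrive fully formed. When a trigger and its output share a location, the strength of the trigger can carry through into the size of the output.

With ChR2, such flashes can yield late, scattered currents of miniature size, about 40% of the unitary response. The likely reason is slow depolarization with reduced calcium entry. Chronos has faster kinetics and may behave differently, and even the ChR2 reports are mixed. So your amplitudes might match, but I'd suspect a shortfall, which you could mistake for damage caused by the new opsin.

A recruitment curve at each terminal will settle it. Collect 80–100 trials at each of several rising energies, and search at least 10 ms after the flash. All-or-none release should give successes of constant size as failures decline, while partial release should give successes that grow and become more punctual. Either way, make your comparison at the lowest energy where size and failures have stopped changing. Leave isolation to the small spot, checking that the response disappears about one diameter off target.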